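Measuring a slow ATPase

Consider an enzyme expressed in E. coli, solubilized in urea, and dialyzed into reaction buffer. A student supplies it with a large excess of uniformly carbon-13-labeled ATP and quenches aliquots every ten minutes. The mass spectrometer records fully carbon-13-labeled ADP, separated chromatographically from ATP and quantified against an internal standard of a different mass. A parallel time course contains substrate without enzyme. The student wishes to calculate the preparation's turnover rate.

Subtract the slope of the enzyme-free time course from the slope of the complete reaction. Use the early, linear portion of each plot of labeled ADP concentration against time, and then normalize to the enzyme:

Turnover = (rate with enzyme − rate without enzyme)/monomer concentration.

With rates in micromolar per minute and monomer in micromolar, the answer has units of inverse minutes. The subtraction removes spontaneous hydrolysis, while any labeled ADP already in the substrate stock affects only the intercept.

Some nucleotide assays require a further control. Recombinant proteins can keep ATP and ADP from their host despite urea treatment and lengthy dialysis. When the added substrate is unlabeled, these molecules are indistinguishable from the ones under study, and protein incubated without ATP must be measured too. In this example, however, the instrument counts only fully labeled ADP. Host nucleotide has ordinary isotopic composition and cannot contribute to that signal, so the usual substrate blank suffices.

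Estimate uncertainty from replicate time courses. The result describes the preparation as a whole, and assigning the activity to the enzyme itself calls for a mock purification and active-site mutants.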